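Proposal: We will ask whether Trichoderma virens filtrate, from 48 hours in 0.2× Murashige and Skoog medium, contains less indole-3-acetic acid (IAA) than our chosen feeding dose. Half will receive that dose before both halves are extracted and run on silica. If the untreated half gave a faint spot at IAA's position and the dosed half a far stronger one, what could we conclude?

Review: I paused at the assignment by position, because substances that travel together are easily mistaken for one another. On antibody blots, a separately made protein can pass for a cleavage fragment of focal adhesion kinase through its similar size and shared tail. Likewise, this fungus in dilute medium can put another metabolite at IAA's position while making no detectable IAA.

That matters when a claim depends on the spot being IAA. Yours asks only for a ceiling. A co-migrating compound would add to the faint spot, making the true amount smaller still, and the dosed half would show that your dose survives extraction and is visible.

Go ahead with equal loadings on one plate. With that outcome, you could report that this filtrate contains less IAA than the feeding dose.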